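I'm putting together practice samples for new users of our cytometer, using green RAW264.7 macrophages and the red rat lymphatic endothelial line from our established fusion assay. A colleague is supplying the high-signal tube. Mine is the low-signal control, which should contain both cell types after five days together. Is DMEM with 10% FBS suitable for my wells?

Double-positive events arise when one cell carries both labels, as after fusion or engulfment, or when two cells cross the laser together. With RAW264.7 and at least one rat lymphatic line, 10% FBS holds them below about 2% of endothelial cells. That is a drawback when you want candidate hybrids, and it is why such cultures move to serum-free DMEM with 1% BSA after attachment.

Your tube is meant to read low, so serum suits its purpose. Gate on live single cells as usual, and keep your wells in 10% FBS for all five days.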